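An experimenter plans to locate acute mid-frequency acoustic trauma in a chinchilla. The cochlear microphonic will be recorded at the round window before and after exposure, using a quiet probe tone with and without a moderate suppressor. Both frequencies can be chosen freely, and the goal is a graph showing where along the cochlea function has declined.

Set the suppressor to each frequency you want to test, and set the probe to that frequency divided by 2.1.

Question 1. Why not keep the tones close together?

Doing so costs signal, possibly through cancellation of local currents. With a 4-kHz probe, the residual is about 18 dB below the probe-alone response for a nearby suppressor, but only about 8 dB below at the 2.1 ratio. The benefit is a better signal-to-noise ratio, while the drop caused by damage is no larger.

Question 2. How is a usable residual obtained?

Deliver a 30 dB SPL probe and a 55 dB SPL suppressor through separate speakers. Take the vector difference between probe-frequency responses without and with the suppressor. Repeat both conditions, estimate noise from half the difference between repeats, and accept baselines more than 6 dB above it.

Question 3. If a fixed-ratio sweep shows its deepest loss with a 3.5-kHz probe, where is the damage?

The residual reflects the suppressor's place, so the probe frequency would mislead by about an octave. Plot against suppressor frequency and place the damage near 7.35 kHz.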